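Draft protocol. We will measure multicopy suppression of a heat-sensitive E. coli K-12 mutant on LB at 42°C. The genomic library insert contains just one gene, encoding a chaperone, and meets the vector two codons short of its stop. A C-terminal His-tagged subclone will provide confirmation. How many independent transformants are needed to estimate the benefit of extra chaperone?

Comments. A neighbouring gene cannot be responsible, since the insert holds only one.

However, every replicate would test a protein with a foreign ending, and even short extensions can alter activity. In frog egg cells, a small tag on a light-driven ion pump can abolish its current. In yeast suppressor screens the error can run the other way: a vector-encoded tail creates rescue, and an epitope reproduces it. That is only a suspicion for this chaperone, but replication could give you a precise estimate of a benefit that the normal protein never provides. Settle this before choosing numbers.

1. Sequence both junctions and translate into the vector, noting residues lost and gained.
2. Clone the whole gene, untagged and with its native control regions, into the same vector.
3. Compare it with both planned plasmids and empty vector on shared plates.
4. If it rescues comparably, use its variation between transformants to set the replicate number. Otherwise, attribute rescue only to the constructs that work.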